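What would you make of a mouse pup that fails to crawl to its mother? On perfectly clean bedding, it may just be frozen, probably by the unfamiliar surroundings. Mix in bedding from its home cage and it can show its approach. Simplifying a test can strip away the very condition under which the thing being measured appears.

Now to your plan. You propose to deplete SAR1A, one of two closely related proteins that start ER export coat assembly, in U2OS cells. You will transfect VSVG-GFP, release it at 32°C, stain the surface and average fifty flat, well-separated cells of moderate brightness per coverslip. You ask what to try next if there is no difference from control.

Your selection is also a simplification, and a factor tested without the circumstances that call on it will be underrated. Moderate brightness is your clean bedding. With little cargo to move, SAR1B might suffice, and you would wrongly dismiss SAR1A. The pup needs a reassuring cue restored, whereas you may need a burden restored, so the analogy tells us only where to look.

My closer reason for suspicion is another coat protein. In HeLa cells, depleting SEC23A reduces transport by about 30% in high expressers but just 10% in the rest, probably because SEC23B compensates at low load. Whether SAR1A behaves similarly needs checking.

So image the whole healthy, positive population, bright cells included, without saturation. Make three expression classes, taking the controls' top fifth as high, and gather 50 to 100 cells per class, condition and replicate. Report each separately. If I'm right, inhibition should be greatest in the high class. If bright cells are scarce, raise expression before accepting a negative result.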